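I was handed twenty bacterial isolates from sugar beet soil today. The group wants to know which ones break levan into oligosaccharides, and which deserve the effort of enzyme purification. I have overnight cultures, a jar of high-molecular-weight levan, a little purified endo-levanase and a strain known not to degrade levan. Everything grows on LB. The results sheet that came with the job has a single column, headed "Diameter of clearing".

My first job is to change that sheet. Partly digested levan can make agar cloudier, so an active isolate could earn a zero in that column. I need separate columns for turbid and clear zones, and an entry in either will make an isolate a candidate.

I will dialyse the levan, since small sugars would confuse the product analysis, and pour LB agar containing 5 g/L. These wild isolates need no IPTG. I will spot 5 µL of each culture, including the non-degrader, plus about 20 µg of purified enzyme in 5 µL. After a night at room temperature, I will read the plates unstained.

Appearance cannot tell me what was made, so I will cut plugs beneath the growth, inside each zone, at its border and far away, and sample the controls too. After melting them at 100°C, I will put 0.5 µL of each on a silica thin-layer plate beside levan, fructose, sucrose, 1-kestose and nystose. In the fume hood, I will develop it twice in chloroform, methanol and water at 90:65:15 by volume. Then I will dip it in water-saturated butanol with 3% urea and 1 M phosphoric acid and heat it at 120°C for 10 minutes.

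Uncut levan will stay at the origin. I am looking for a ladder of oligosaccharides that the distant and negative-control plugs lack. Fructose alone would suggest exo-cleavage, although lengthy endo-digestion also builds up fructose and disaccharide. Doubtful isolates will get a liquid time course. To choose among confirmed ones, I will compare initial reducing-sugar release, because halo clarity is an unreliable guide to activity.

How far can I trust the expected appearances? They rest on one enzyme and one levan of roughly 5 MDa, and isolates that secrete their enzymes may look different. I will take one pilot plate through chromatography before settling my scoring rule.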